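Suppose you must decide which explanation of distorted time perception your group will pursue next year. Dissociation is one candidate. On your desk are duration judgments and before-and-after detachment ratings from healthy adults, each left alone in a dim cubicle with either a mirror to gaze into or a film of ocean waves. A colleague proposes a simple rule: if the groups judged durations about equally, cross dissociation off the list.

That rule could discard the right explanation. Passively watching waves in those surroundings can itself raise depersonalization and derealization in people with average or high trait dissociation, so the groups might match because both became detached. Before deciding, subtract each film viewer's baseline rating from their later one, and examine the changes by trait level if you can. If detachment rose, equal judgments settle nothing. Rerun with controls reading a factual article, matching room, light, and duration. Reading can still increase absorption and is only lightly tested, so check those controls' detachment too.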